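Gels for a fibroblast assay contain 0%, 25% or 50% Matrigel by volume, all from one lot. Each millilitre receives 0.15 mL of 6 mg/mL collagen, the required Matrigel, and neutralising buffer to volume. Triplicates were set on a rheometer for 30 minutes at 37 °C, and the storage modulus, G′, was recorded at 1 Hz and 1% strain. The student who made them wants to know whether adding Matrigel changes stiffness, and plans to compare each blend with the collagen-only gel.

The right comparison follows from how a gel gets its stiffness.

1. Start with one network. Its modulus rises roughly as a power of concentration, so G′ = Gc(c/c₀)^a, where Gc is the modulus at the reference concentration c₀. For collagen, a is about two to three, so halving concentration lowers G′ four- to eightfold.

2. Consider mixing dilute collagen directly with a volume fraction f of Matrigel. Then c/c₀ = 1−f, and adding the two contributions gives the rough baseline G′(f) = Gc(1−f)^a + Ge·f^b. Here Ge and b are Matrigel's pure modulus and exponent. With equal pure moduli and exponents of two, an equal blend has half the stiffness of either. This dilution, possibly with lost fibril connections, is why such blends can soften at 50–75% Matrigel.

3. Calculate the concentrations in the present gels. Every millilitre contains 0.15 mL × 6 mg/mL = 0.9 mg of collagen. Matrigel replaces buffer, so c/c₀ = 1 throughout.

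4. Substitute that value. The collagen term is Gc in every gel, leaving no collagen dilution to allow for. The collagen-only gel is already the right control, and the student can proceed as planned.

5. Plot the individual readings against Matrigel fraction. Subtract the control mean from each blend's mean, and report the differences with 95% confidence intervals, using Dunnett's procedure because both share one control.

6. Read the differences directly. A clear increase means that adding Matrigel stiffens this collagen gel, and a clear decrease means that it softens it. An interval spanning zero leaves the direction unresolved, which can easily happen with triplicates and a small effect.

There is no reason to assume a dip here, and stiffening is possible. The student should report the result as the effect of this Matrigel lot at 0.9 mg/mL collagen.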